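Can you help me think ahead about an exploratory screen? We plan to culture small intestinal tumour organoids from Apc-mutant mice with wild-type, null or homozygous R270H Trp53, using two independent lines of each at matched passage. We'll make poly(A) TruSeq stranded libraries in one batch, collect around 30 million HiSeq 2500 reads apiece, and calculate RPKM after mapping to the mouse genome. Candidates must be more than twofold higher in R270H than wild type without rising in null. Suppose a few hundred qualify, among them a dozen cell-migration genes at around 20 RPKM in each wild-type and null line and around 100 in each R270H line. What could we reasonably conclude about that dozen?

You could reasonably conclude that those twelve genes are expressed about fivefold more highly in your R270H lines, and that they are good candidates for a mutant p53 gain-of-function effect, since simply losing p53 doesn't raise them.

With only two lines per genotype, could sequencing noise or library bias produce that pattern? It could for weakly expressed genes scraping past twofold, but these are far from that. At 30 million reads, a 2 kb transcript at 20 RPKM gives roughly 1,200 reads, against roughly 6,000 at 100 RPKM, so counting error is about 3% or less. Length and GC biases affect the same gene similarly across libraries made in one batch, and largely cancel in the comparison. Neither would plausibly create a fivefold rise in both independent R270H lines while the other four agree.

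The dozen therefore deserve to go forward. Knocking down mutant p53 and running migration or invasion assays would be the natural next steps, testing whether it sustains their expression and whether the cells move differently.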